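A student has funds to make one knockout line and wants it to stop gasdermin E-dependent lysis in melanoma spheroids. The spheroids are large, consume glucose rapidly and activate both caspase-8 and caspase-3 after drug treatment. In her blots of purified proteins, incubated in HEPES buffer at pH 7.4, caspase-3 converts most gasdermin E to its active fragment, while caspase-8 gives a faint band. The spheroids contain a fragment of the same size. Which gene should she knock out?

**1. Do the blots justify choosing caspase-3?**

They do not yet justify it. Cells inside glycolytic spheroids may acidify, and caspase-8 cuts gasdermin E markedly better at pH 6.5 than in standard buffer. It appears able to bypass caspase-3 in acidified cells, so a caspase-3 knockout might still lyse. Both enzymes cut at Asp270, which makes fragment size useless for choosing between them.

**2. What should she do with the purified proteins?**

She should vary pH before dose. She prepares 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT, adjusts portions to pH 7.4, 7.0 and 6.5 at 37 °C, and checks that the protein stocks do not shift them. In each, she incubates 2 µM gasdermin E with and without 100 nM caspase-8, sampling at 0, 30 and 120 minutes.

At pH 6.5, a caspase inhibitor and the D270A mutant should each abolish the fragment. At both extremes, she tests caspase-8 on a known substrate and caspase-3 on gasdermin E, to see whether any gain is specific to her pair. She then compares the fractions cleaved on one gel. If cutting stays weak throughout, she tries more enzyme or dimer-stabilizing salts.

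**3. How does she then choose the gene?**

She measures intracellular pH in treated spheroids and matches the assay to it. Next, she transiently depletes each caspase separately and scores cleavage and lysis. She can counter acidification with about 5 mM ammonium chloride, or impose it alongside the drug with about 20 mM lactic acid, which hydrochloric acid should mimic and sodium lactate should not. Acidity can also promote caspase activation, so only the purified reaction isolates cutting.

She should knock out the caspase whose depletion protects her spheroids. Evidence for the bypass is thin, and caspase-3 remains the expected choice if the cells stay neutral.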